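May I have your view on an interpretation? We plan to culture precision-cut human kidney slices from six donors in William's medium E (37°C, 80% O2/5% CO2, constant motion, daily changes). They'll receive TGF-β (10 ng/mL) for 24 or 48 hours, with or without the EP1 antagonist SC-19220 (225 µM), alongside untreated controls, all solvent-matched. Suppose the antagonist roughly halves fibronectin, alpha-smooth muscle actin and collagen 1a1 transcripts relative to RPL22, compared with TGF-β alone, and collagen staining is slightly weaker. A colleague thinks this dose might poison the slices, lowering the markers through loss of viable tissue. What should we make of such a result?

Let's start with what dying tissue would do to our ratio. Suppose we lose half the cells. Their RNA largely degrades within hours, so we lose half the marker transcripts and half the RPL22, and the ratio barely moves. To halve it, we would need preferential loss or suppression of the matrix-producing cells. Yet the metabolically demanding tubules are usually the most vulnerable, and losing their RPL22 would tend to push our ratio upwards. Selective toxicity is possible, but is the less likely explanation.

Next we compare rates. Transcripts can respond within a day, while existing collagen turns over across weeks or longer. Halved transcripts with slightly weaker staining therefore fit reduced new synthesis, although the staining adds little independent proof.

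Then we consider dose. SC-19220 is a weak antagonist, active at micromolar concentrations, so a high dose in tissue is understandable. Still, 225 µM leaves room for other targets, which limits our claim about mechanism.

We should read this as most likely a real dampening of the TGF-β fibrotic response in living tissue. ATP per protein, morphology and steady raw RPL22 values would answer our colleague directly, while attributing the effect specifically to EP1 would take a structurally unrelated antagonist.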